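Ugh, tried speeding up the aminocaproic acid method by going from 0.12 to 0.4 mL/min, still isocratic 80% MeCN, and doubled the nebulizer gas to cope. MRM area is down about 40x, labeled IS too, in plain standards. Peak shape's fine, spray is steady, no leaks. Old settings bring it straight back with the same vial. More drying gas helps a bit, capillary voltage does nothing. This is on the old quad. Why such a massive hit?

My best bet is that your ions are ending up as the acetonitrile adduct. Protonated primary amines hold on to MeCN readily, and both faster flow and more nebulizer gas can favor the adduct, especially if your probe is unheated. Your MRM would miss that signal, for the IS too.

Run a Q1 scan of a strong standard through the column at both settings, comparing m/z 132 with 173 and 214 (one and two MeCN). If the adducts take over, turn the nebulizer back down, raise the drying gas temperature and flow, then step up the cone or declustering voltage until 132 peaks, before water loss to 114 dominates. Tune with standard teed into the full LC flow.

Declustering may not be enough. If 173 still dominates, try it as your precursor, with a skeletal fragment such as 69 or 79, since simple MeCN loss is less selective. Switch the IS to its adduct too, fix the source settings and revalidate in matrix.

If all those ions are weak, poor droplet evaporation or spray position is likelier. More heat helps there too, but also back the nebulizer off and readjust the probe if it moves, since doubling the gas may be blowing the plume past the inlet.

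If neither precursor gives enough, split after the column so about 0.12 mL/min reaches the source at your old gas settings. You keep the fast run and should regain most of the peak height. Judge by signal to noise, because electrospray is roughly concentration sensitive and about threefold less area is expected from the faster flow alone.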